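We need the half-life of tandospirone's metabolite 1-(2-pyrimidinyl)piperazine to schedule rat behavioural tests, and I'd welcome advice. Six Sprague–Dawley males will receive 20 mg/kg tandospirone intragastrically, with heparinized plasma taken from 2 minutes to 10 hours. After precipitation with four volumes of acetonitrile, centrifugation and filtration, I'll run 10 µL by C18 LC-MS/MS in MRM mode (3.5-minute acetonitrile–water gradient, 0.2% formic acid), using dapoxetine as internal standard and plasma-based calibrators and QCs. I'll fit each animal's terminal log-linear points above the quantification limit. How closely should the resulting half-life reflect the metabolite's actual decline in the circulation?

I picture the metabolite appearing within minutes as tandospirone passes through gut and liver, then circulating and being cleared while more is formed. Continued formation could slow its decline, but that is the real decline the rat experiences. The parent is short-lived, so ten hours should capture a useful terminal stretch.

Once drawn, the molecule waits in heparinized plasma, away from liver enzymes. It is fairly robust, and the parent won't readily release more without oxidation. Acetonitrile removes proteins and leaves it dissolved, while any proportional filter loss leaves the slope unchanged.

On the column it elutes early, alongside residual plasma components. Could they impersonate it or dapoxetine? They would need matching retention, precursor and fragment masses, and enough signal to rival the late samples. That is unlikely above a quantification limit established in plasma, and blank plasma would reveal it. They could suppress ionisation in a way that later-eluting dapoxetine misses, but plasma calibrators largely cover this, and only suppression changing over time would tilt the slope.

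I therefore expect the half-life to reflect the circulating decline closely, within roughly 10–20%, provided the fitted points span about two half-lives. It is suitable for scheduling tests after this tandospirone dose and route.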